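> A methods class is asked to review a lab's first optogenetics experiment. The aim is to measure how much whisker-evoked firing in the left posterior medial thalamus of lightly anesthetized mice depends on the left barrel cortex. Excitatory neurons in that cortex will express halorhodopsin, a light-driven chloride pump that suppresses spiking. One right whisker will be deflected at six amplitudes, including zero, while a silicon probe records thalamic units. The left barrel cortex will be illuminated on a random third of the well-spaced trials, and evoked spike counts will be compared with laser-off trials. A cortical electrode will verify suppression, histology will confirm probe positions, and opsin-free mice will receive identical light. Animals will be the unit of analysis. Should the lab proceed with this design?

Let's ask what separates a laser trial from a dark one, apart from the loss of cortical spikes. The light warms tissue, may reach the retina, and can produce electrical artifacts on a silicon probe. Any of those could change a spike count, but none needs halorhodopsin, so the opsin-free mice would show them too. Anesthetic depth will drift, and I know this nucleus is sensitive to arousal, but random interleaving spreads that drift over both trial types.

What does the pump itself bring along? It loads neurons with chloride, and they can rebound when the light ends. That could contaminate the next dark trial if it followed closely, but these trials are well spaced. Suppression could also be weak, especially in the deep layers that project to thalamus. The cortical electrode is there to establish how well it worked, so I have nothing to add on that point.

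The more interesting possibility is that silencing cortex lowers spontaneous thalamic firing. Fewer spikes after a deflection might then look like a smaller sensory response when only the background has fallen. But one of the six amplitudes is zero, which gives the background with and without light in the same counting window. The two effects can therefore be separated, and the other amplitudes show whether the dependence varies with stimulus strength.

Silencing also withdraws cortical input to the reticular nucleus, zona incerta and brainstem, all of which I know from the anatomy can influence this part of thalamus. That would undermine a claim about the direct corticothalamic synapse. However, the lab asks how much the response depends on barrel cortex, and indirect routes are part of that dependence.

Finally, a right whisker does feed the left thalamus and cortex, histology will catch probes that stray into the neighboring ventral posterior medial nucleus, and analyzing by animal avoids treating units as independent mice. None of my objections survives, and I am fairly confident the comparison answers the question for lightly anesthetized animals. The lab should proceed as designed.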